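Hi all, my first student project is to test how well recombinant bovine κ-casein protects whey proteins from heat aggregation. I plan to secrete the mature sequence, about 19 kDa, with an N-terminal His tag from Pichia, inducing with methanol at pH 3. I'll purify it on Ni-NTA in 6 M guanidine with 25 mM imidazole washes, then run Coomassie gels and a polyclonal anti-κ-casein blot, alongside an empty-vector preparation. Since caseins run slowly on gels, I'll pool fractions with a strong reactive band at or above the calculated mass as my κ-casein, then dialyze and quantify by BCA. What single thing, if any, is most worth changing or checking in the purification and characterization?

I need the pooled material to be intact κ-casein, since its protective activity depends on pairing a relatively hydrophobic N-terminal region with a charged, soluble C-terminal tail.

Host contaminants seem manageable with denaturing Ni-NTA, imidazole washes and the empty-vector comparison. The supernatant must be brought to binding pH, and guanidine removed before SDS gels, but those are routine steps whose omission would be obvious. BCA bias would shift the apparent dose only modestly.

Proteolysis could go unnoticed. κ-Casein is largely disordered, and the region around its Phe105–Met106 bond is very sensitive to aspartic proteases such as chymosin. Induction at pH 3 suppresses many Pichia proteases but can leave its aspartic ones active. Cleavage there, or farther along the tail, would leave a fragment that retains the N-terminal His tag, binds the column and reacts with the polyclonal antibody. It would also be absent from the empty-vector preparation.

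Would the size rule exclude it? An unmodified para-κ-casein fragment of about 13 kDa should run below the cutoff. But intact κ-casein often runs at 25 kDa or more, so a less severely shortened form could easily run above 19 kDa, particularly with Pichia O-mannosylation. I could then pool protein missing part of its stabilizing tail and wrongly conclude that recombinant κ-casein protects poorly. I can't predict how much clipping this culture will produce, but none of the planned checks would reliably reveal it.

Unrecognized C-terminal truncation is therefore the risk most worth addressing. Before pooling, I would get an intact mass spectrum of the reduced candidate material, allowing for the tag and 162 Da mannose increments, and use only fractions in which the full-length chain predominates.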